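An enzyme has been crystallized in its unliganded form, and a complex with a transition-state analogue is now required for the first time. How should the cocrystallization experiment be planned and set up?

Form the complex first, then screen both around the apo condition and broadly, because transition-state analogues often close the enzyme and change its packing.

Use protein at about 10 mg/mL with 1 to 2 mM analogue, or a two- to threefold molar excess for a nanomolar binder. Include any required metal or cofactor, choose a pH that supports inhibition, and keep DMSO below about 5%. For a highly charged analogue, measure inhibition at several pH values, including the crystallization pH, since it may bind poorly even where substrate binds well. Incubate the mixture for an hour, or overnight for a stable, slow binder, then spin. If it precipitates, mix dilute and concentrate afterwards.

Set 1:1 drops with and without apo microseeds, alongside ligand-free controls. Avoid phosphate and sulfate if they compete, and keep the analogue in the cryoprotectant at the same pH.

Soaking apo crystals, at a pH that favours binding, is a good alternative when compound is scarce and little movement is expected.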